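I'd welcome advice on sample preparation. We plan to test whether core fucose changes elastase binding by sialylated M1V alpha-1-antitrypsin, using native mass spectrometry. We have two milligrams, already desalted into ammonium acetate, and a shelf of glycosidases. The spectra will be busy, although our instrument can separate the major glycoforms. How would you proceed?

Salt adducts would be most people's concern, but you have already desalted.

Your harder choice is how much to strip away, because an interaction can fade when its supporting parts are removed. Purified trimers of the scaffold gephyrin, for example, hold a shortened form of their partner collybistin stably only when helped by lipids, which probably promote a missing contact.

Your support is sialic acid, and digesting everything would yield a false negative. M1V keeps its core fucose after neuraminidase but loses the binding advantage, probably because fucose works through the sialylated tips.

Treat digestion as an experimental variable, here and for each new protein or variant. Give untreated and desialylated aliquots an identical substoichiometric elastase dose, in three independent experiments. Compare complex-to-free ratios for peaks 146 Da apart, and take your answer from the untreated pairs.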